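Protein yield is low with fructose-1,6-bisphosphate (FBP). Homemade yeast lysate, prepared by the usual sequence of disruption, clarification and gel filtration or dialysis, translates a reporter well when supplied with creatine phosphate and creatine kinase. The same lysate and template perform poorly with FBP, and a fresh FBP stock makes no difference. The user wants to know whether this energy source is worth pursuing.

This pattern probably arises when desalting retains the glycolytic enzymes but discards small molecules they require. FBP then supplies little ATP, while creatine phosphate keeps working through its added kinase. Repeating the comparison in that lysate repeats the handicap.

**Remake the lysate without desalting.** Resuspend washed cells at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Bead-beat cold with 0.5 mm zirconia beads, initially for two 15-second cycles. Spin for five minutes at 1,500 g, then ten at 8,000 g.

**Compare again.** Desalt one aliquot as a reference, and try both sources at 20 mM in both lysates at 35%, with one reporter and no-template controls. In crude Pichia lysate, FBP may overtake creatine phosphate about twofold. The evidence is sparse, and no advantage is established for Saccharomyces, so tune each source and verify with separate batches.

**Do not rely on supplements.** NAD and phosphate do not seem to repair desalted lysate, and NAD can reduce output from unfiltered preparations.

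If your application demands desalted lysate, stay with creatine phosphate.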